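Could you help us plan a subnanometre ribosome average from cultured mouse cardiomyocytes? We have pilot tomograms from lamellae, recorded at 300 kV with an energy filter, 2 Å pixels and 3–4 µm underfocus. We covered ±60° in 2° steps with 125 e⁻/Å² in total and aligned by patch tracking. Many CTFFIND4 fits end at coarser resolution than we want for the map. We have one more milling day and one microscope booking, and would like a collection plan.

The usual response to short fits is to take fewer tilts and put more electrons into each, but this mostly buys a higher confidence score. From about 1 to 9 e⁻/Å², the fitted resolution of untilted lamella images stays roughly level. It follows local thickness instead, plausibly because the spread of defocus through the specimen smears the outer rings. Your milling day is therefore the best chance to extend the fits.

1. Before that day, select from every pilot series the image in which the beam is perpendicular to the lamella. Note its fitted resolution and, separately, its score.
2. Measure the local thickness of each pilot tomogram, and graph fitted resolution against those values.
3. Find the thickness at which the fits meet your target. Polish to it, and place acquisitions in regions at least that thin. A ceiling near 180 nm is a sensible opening choice for averaging, but it does not guarantee any particular fit.
4. Collect in 3° steps. Your range gives 120/3 + 1 = 41 images, each receiving 125/41, or about 3 e⁻/Å². Finer steps tend to lower patch-tracking residuals, but per-particle tilt refinement appears to benefit from more dose per image. Going to 5–10° harms both alignment and ribosome template matching, so 3° is a good compromise for the final map.
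5. Reconstruct the first few series while you still have microscope time. Verify that thickness has dropped and the fits reach further. If you try another exposure, judge it only against areas of equal thickness, and never count a better score as finer resolution.

Your imaging conditions suit this advice, but its support across cell types is thin and the thickness link is correlational. Let your own graph set the gain you expect. Whether dose extends the fits at high tilts remains open.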